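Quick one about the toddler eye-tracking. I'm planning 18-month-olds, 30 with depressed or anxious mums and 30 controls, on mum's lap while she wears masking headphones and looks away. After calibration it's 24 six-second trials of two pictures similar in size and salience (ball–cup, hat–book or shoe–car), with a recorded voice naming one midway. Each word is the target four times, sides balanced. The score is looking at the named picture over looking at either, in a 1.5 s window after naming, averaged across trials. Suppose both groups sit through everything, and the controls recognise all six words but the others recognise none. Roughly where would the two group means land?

I'll start with what a child who knows none of the words would do. She may well prefer the car to the shoe, and matching salience won't entirely prevent that. But if she gives the car 70% of her looking, she scores 70% on four car trials and 30% on four shoe trials, averaging 50%. Side preferences cancel in the same way. This would fail only if one member of a pair lost many more trials than the other, which is unlikely when everyone sits through everything.

Could she learn the words along the way? She hears each only four times, always with the same two pictures and with no feedback. Ball and cup accompany "ball" exactly as often as they accompany "cup", so nothing tells her which is which. Mum can neither hear the word nor see the screen, so she can't help.

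Next I wonder whether 1.5 seconds is long enough for the controls. An 18-month-old takes roughly 0.6 to 0.9 seconds from word onset to shift to a familiar target, which uses about half the window. On the half of trials where she is already on the target, she might stay for roughly 85% of the time. On the rest, she usually switches but collects only about 35 to 45%. That averages 60 to 65%. Latency therefore keeps her well below ceiling, but would have to approach the whole window to erase the effect. Naming at three seconds also leaves ample time before the pictures disappear.

I'd expect the controls to land at roughly 0.60 to 0.65, and the children of depressed or anxious mums at about 0.50. If the window opens around 300 ms after word onset, skipping looks too early to be responses, the controls should be nearer 0.65 to 0.70, with the other group still at chance.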